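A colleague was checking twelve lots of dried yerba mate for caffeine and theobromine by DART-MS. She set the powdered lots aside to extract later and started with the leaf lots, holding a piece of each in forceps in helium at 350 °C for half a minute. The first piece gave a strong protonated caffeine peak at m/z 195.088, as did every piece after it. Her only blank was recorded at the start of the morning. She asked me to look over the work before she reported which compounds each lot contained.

I would repeat these runs with the samples enclosed in filter paper. She was right to keep loose powder out of the stream, but a bare dried leaf carries the same risk. It can scorch and shed fragments, which lodge in the inlet and keep releasing compounds. Her later caffeine peaks could therefore come partly from earlier leaves, and the morning blank cannot rule that out. Porous paper holds solids back while letting desorbed molecules through.

She should first inspect the interface, clean it if necessary and obtain a clean blank. Then, wearing gloves, she should fold a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half twice and put 10 mg of leaf inside the tip of the cone. The cone is clamped shut by pressure alone, without glue or staples. With the source outlet 3 cm from the inlet, the loaded tip goes on the central gas axis and the holder stays outside the stream. A printed plastic frame with an open window works, and a height stop keeps every cone in the same position.

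For leaf, she can start in positive mode with helium at 3 L/min, 350 °C, a 50 V grid and 30 seconds of exposure. The powders need no extraction either. They can go into fresh cones at 20 mg, starting at 200 °C and 350 V for 30 seconds.

These settings may need tuning, so she should run one typical lot in triplicate and adjust height and temperature until the weaker target consistently exceeds a signal-to-noise ratio of 3. Going beyond 400 °C or one minute may damage paper and sample.

Finally, she should run an empty cone at each setting and after strong samples, checking also for particles and scorching. Paper often costs some sensitivity, so any missing theobromine peak that matters deserves extraction and LC-MS/MS.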